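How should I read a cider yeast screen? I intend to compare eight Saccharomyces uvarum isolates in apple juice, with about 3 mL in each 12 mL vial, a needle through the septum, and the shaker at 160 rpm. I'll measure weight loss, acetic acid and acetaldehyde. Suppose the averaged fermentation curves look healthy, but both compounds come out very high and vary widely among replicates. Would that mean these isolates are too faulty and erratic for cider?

Those numbers come from the yeast and its growing conditions together, so they wouldn't yet condemn your isolates.

For Saccharomyces cerevisiae in white grape must in needle-vented 10 mL vials, combining a 3 mL fill with shaking gives acetic acid and acetaldehyde far above wine levels, although mean CO2 curves look normal. Replicates agree worst there, better in shaken 5 mL and best in static 5 mL. Oxygen uptake might explain the excess and the scatter, but so might uneven yeast suspension and gas stripping. Results vary from lab to lab, and with your species, juice and vials this is a risk to check.

1. Choose one or two isolates, and use a single batch of juice, one inoculation rate and your intended temperature.
2. Set up static 5 mL, shaken 5 mL and shaken 3 mL side by side, with six replicates per isolate in each. Use identical vents, such as 26G needles. If static 3 mL interests you, give it its own group.
3. Weigh until fermentation ends, allowing longer for the static vials, and assay both compounds in every vial.
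4. Calculate the mean, standard deviation and coefficient of variation (CV, standard deviation divided by mean) for fermentation rate and each compound.
5. Compare both measures of spread. A difference in CV alone may reflect a shifted mean. In grape must, for example, shaking 5 mL usually lowers acetic acid.
6. Compare concentrations with a sound cider assayed alongside. For orientation, ordinary wine has roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.

If the extreme values vanish at 5 mL, they depended on the format, and you should drop shaken 3 mL however healthy its curves look. Among formats with realistic concentrations, keep shaking if it is at least as repeatable. If static 5 mL clearly lowers both standard deviations and CVs, judge all eight isolates in that.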